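When does a poor score belong to the test? In mapping open chromatin with a tagging enzyme, fixed nuclei give weak promoter signal at the temperature customary for unfixed nuclei. A hotter reaction helps them while harming the unfixed ones, perhaps because fixation protects against heat.

In medaka fish eggs, two plasmids make similar amounts of protein after the customary cytoplasmic injection. Injected into yolk, one far outperforms the other, possibly because its promoter is especially active around the yolk. The mechanisms differ, but in each case custom conceals a candidate's strength.

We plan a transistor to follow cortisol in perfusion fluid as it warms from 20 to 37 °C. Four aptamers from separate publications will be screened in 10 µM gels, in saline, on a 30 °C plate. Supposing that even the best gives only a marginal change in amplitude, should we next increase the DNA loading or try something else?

Again, unrelated entrants get just one setting in which to perform, and any whose strength lies elsewhere will be undersold.

- The aptamers match the nuclear preparations and the plasmids.
- The 30 °C plate matches the customary reaction temperature and injection site.
- Discarding a quiet aptamer matches overlooking the better plasmid.

Neither comparison predicts the particular behaviour of these sensors. A cortisol aptamer can lower the amplitude when cool, bind silently at intermediate temperatures, and raise the amplitude when warm. Temperature apparently changes its refolding, and with it the capacitance through which even dilute gels sense a neutral ligand.

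Leave the loading alone for now. Titrate three gels per candidate at 20, 25, 30, 35 and 37 °C, each against its own temperature's blank. Assign polarity separately, adding temperatures around any reversal. If none stays strong with one sign, bring the fluid to a fixed temperature away from the null before measuring.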